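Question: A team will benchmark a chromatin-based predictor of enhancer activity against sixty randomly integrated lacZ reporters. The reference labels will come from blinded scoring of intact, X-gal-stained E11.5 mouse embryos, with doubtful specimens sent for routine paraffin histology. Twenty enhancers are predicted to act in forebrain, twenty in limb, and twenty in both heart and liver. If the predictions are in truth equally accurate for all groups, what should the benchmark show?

Model answer: The reference depends on seeing a colour, and the sites differ in how easily that colour can be seen. Wherever a site is pigmented and abuts another source of signal, true positives risk being logged as negatives, so a correct prediction is marked wrong.

Forebrain and limb are exposed, whereas liver staining can be overlooked or assigned to the heart, probably because the liver is full of blood and sits directly below it. The predictor may therefore seem to overcall liver activity, by an unknown amount. Referring doubtful specimens won't cure this, since affected embryos can look plainly heart-only. Routine processing adds a separate hazard, because xylene can dissolve the X-gal product.

Liver negatives need sections before they can serve as reference labels. The team should start with heart-positive and liver-accessible enhancers, however clear their embryos appear. After graded ethanol, they should embed through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each, with no xylene. They should cut 5 µm sections through both organs, and accept liver activity when three independent embryos each show stained liver cells on at least two sections.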